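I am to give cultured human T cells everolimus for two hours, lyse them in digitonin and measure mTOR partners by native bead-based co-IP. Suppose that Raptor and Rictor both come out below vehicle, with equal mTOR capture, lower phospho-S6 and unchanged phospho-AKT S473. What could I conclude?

I would be tempted to make an activity assay vouch for a binding assay. But one reflects the balance of enzymes inside cells, and the other reflects what holds together once cells are broken. They can disagree and both be correct.

If I let phospho-AKT overrule Rictor, I would dismiss a possibly sound IP. If I let Rictor overrule phospho-AKT, I would claim a signaling loss that I hadn't seen. In mouse fibroblasts, brief everolimus lowers recovery of both partners while sparing phospho-AKT, for unknown reasons. T cells may do likewise.

I would check with a denaturing blot of the precipitate, since a masked epitope could mimic loss on beads, and compare partner/mTOR ratios across at least four matched donors. If the drop held, I would write "reduced recoverable association with preserved AKT phosphorylation". I would not claim dissociation in living cells, because weakened complexes might separate during lysis.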